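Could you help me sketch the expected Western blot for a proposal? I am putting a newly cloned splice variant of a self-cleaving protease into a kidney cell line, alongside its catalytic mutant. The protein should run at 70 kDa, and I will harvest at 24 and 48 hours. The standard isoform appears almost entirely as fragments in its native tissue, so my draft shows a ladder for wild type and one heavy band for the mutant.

Keep that sketch, but add a second with comparable 70 kDa bands and matching fragments in both lanes. Your mutation stops the protein from cutting, while leaving it open to the kidney cells' own proteases. Your variant may also cut itself far more slowly than the standard isoform. The calpain-3 variant hMp84 follows this second pattern in melanoma cells, even though harm to the cells comes almost entirely from the wild type. That rests on limited blot evidence, so keep both sketches unless an inactive mutant of your variant has been tested in your cells.

Include empty vector at both harvests, and collect floating and attached cells separately. For each lane, divide fragment signal by fragment plus full-length signal. If the mutant loses its fragments, they depend on your enzyme's activity. An unchanged value points to other proteases, and a partial drop suggests both routes. Finally, test activity on a substrate, and lyse a duplicate well straight into denaturing buffer to rule out breakdown during extraction.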